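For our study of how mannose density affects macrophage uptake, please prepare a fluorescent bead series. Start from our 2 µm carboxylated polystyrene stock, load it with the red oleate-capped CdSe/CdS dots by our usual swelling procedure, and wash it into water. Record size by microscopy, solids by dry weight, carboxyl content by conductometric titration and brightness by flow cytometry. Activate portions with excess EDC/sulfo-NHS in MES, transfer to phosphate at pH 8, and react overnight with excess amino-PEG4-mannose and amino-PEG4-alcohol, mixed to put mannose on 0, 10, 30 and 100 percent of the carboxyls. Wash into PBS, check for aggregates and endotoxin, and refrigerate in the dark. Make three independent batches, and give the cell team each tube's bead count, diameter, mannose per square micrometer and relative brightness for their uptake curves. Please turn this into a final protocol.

The chemistry looks routine to me, but I am uneasy about the mannose per square micrometer, because nothing in the procedure measures it. It would come from multiplying titrated carboxyls by the mannose feed fraction. Titration gives a fair count on clean latex, where the polymer supplies all the acid groups. These beads will also carry oleate-capped dots, and any accessible oleate could be counted too. With only about 3 square meters of surface per gram, one carboxyl per square nanometer is roughly 5 µmol/g, and a one percent dot loading could bring in a similar amount of oleate. I cannot tell how much stays buried.

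Titrating unloaded stock would avoid that interference, but I would still be assuming complete coupling. Sulfo-NHS esters hydrolyze at pH 8, and PEG amines cannot reach every site that hydroxide can. The series would probably rank correctly while its absolute densities were overstated, and three batches could repeat the same bias.

I am less concerned about the mixing ratios, since both amines share a linker and should react similarly. Brightness lost during coupling is covered by reporting it for each finished tube, and aggregates and endotoxin are already checked.

For each of the three batches, I will load, wash, characterize, activate and couple as written, then wash into PBS, run the checks and refrigerate in the dark. The one addition is to measure bound mannose. I will hydrolyze a counted aliquot of about 2 mg from each tube in 2 M trifluoroacetic acid at 100 °C for four hours, remove the beads, dry the supernatant and quantify mannose by anion-exchange chromatography with amperometric detection. The zero-mannose beads, alone and spiked with ligand, will give the blank and recovery. The cell team will receive count, diameter, brightness and measured density, with 0, 10, 30 and 100 percent labeled as feed ratios.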